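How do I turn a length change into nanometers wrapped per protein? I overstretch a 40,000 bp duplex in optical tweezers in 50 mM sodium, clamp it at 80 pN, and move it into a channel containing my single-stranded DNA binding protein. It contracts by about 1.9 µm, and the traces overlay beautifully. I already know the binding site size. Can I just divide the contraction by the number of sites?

That division could overstate wrapping by an order of magnitude, or report wrapping where there is none. Your melted tether probably still carries its second strand, hanging slack. A protein that links the two lets each bear 40 pN, so both stretch less, and they will do so very reproducibly.

Estimate this effect with x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S). Use your own bare single-strand fit, or start with L = 0.565 nm/nt, p = 0.72 nm, S = 800 pN and kT = 4.11 pN·nm. Then x(80) − x(40) is about 0.048 nm/nt, or 1.9 µm for your construct. That accounts for your entire signal.

The match makes coupling the leading explanation, although it does not prove it. To test it, attach both beads to the same strand, digest the complement, and confirm single-strand elasticity. Repeat at 80 pN in the same buffer, using binding and washout rates to check that occupancy is high. If the contraction mostly vanishes, it needed the second strand. Assess wrapping on the digested tether, including at lower forces, where compaction is less suppressed.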